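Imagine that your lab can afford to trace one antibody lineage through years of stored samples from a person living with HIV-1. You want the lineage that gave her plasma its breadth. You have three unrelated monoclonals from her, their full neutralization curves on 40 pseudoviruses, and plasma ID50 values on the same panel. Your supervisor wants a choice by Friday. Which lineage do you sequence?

You might pick whichever antibody has the most IC50 values. But the right lineage could be represented by a member whose curves flatten at a third of full inhibition, and you would rank it last.

So fit the curves first, using T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a free ceiling T. Do several ceilings sit around or under 50%? Then score everything at absolute IC20, which is m × [20/(T − 20)]^(1/h). Count only repeatable, dose-dependent curves that cross 20% at doses you tested.

Experience with this cutoff is slim, so check it. Your irrelevant antibody must never cross, and weak neutralizers must stay narrow. If noise crosses, lift the cutoff above it before looking at plasma.

Now favor the antibody whose sensitive viruses match the plasma's and whose IC20 has a strongly negative Spearman correlation with ID50, with resistant viruses tied as least potent. Before spending, check that mutants escaping it also lose plasma sensitivity.

If its ceilings are low, it cannot produce those titers alone. Your sequencing may reveal stronger relatives, though that is not guaranteed.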